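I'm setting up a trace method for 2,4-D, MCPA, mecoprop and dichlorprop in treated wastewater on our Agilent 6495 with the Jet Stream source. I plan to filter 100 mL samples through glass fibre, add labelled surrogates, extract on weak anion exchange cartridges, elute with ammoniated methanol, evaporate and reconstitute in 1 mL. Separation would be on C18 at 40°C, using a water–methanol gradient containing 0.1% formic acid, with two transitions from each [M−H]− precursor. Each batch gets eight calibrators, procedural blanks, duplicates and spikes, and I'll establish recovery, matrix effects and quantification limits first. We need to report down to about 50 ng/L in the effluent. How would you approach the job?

Let's start with how much reaches the detector. At 50 ng/L, concentrating 100 mL to 1 mL gives 5 ng/mL, or roughly 25 pg in an assumed 5 µL injection. That should be comfortable on a 6495, provided the deprotonated molecules reach the first quadrupole intact.

Several things could reduce that signal. Formic acid costs some negative-ion response, but helps retain these acids on C18, so I would keep it. Effluent organics can suppress ionisation and compete for the cartridge, which the surrogates and matrix tests will reveal. Losses on filtration or evaporation should be small, since the analytes are anions in both the effluent and the ammoniated eluate.

Could something else supply the peak? We expect 2,4-D and dichlorprop to share a fragment at m/z 161, and MCPA and mecoprop one at 141, but their precursors differ. Retention times and ion ratios guard against interferences, and blanks cover contamination.

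The ease of forming those fragments matters more. Phenoxy acids readily lose their side chain to give the phenolate, and hot Jet Stream gases or strong RF fields in the ion funnels can cause this before precursor selection. Those ions then become invisible to both transitions. The labelled surrogates would break up similarly, so corrected recoveries and ion ratios could look healthy while absolute sensitivity suffered. Comparing matrix with solvent would not expose the loss, and adjusting collision energy would not recover it.

I would keep the method, with one precaution before validation. Using individual standards in the mobile phase, watch each precursor alongside its phenolate while stepping down the funnel RF voltages and gas temperatures, then choose the settings giving the best intact precursor signal. I am fairly sure early fragmentation is a real risk at default settings, though its size is uncertain. With that checked, 50 ng/L is very likely achievable.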